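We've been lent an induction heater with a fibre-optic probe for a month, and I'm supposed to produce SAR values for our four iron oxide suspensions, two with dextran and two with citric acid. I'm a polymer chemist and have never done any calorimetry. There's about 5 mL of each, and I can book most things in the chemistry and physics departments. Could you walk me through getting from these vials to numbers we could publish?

You need two measurements per sample: the initial heating rate in a known field, and the iron concentration. Book ICP-OES now, and digest three 50 µL aliquots of each suspension in concentrated hydrochloric acid before diluting for analysis. Ask the lender for the field calibration, or have physics check it with a pickup coil.

Spend the first few days practising on one sample, then run them all this way:

- Use 1 mL at roughly 2 to 5 mg Fe/mL, in identical plastic vials, insulated with polystyrene foam and centred in the coil. Fix the probe mid-liquid, clear of the walls.
- Let the coil cooling water and sample settle until the baseline is flat.
- Log one minute with the field off, two minutes on, and five minutes of cooling. Around 300 kHz and 15 kA/m is a reasonable start. Aim for a rise of 3 to 10 K.
- Run three aliquots per suspension, plus a water blank at every setting. You can reuse aliquots if they stay dispersed.
- Repeat at four or five amplitudes, and a second frequency if available.

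Fit the first 20 to 30 seconds after any initial lag and subtract the blank's slope. SAR is that slope times the sample's heat capacity, divided by the iron mass. For example, 1 g of aqueous suspension (4.18 J/K) containing 5 mg of iron and warming at 0.05 K/s gives 42 W/g Fe. If the curves bend early, use the corrected slope method, which accounts for heat loss using your cooling data.

Report the mean and standard deviation with frequency, amplitude (stating peak or RMS), concentration, volume and fitting method. Add the intrinsic loss power, SAR divided by frequency and field squared, if your SAR scales with field squared.

Reviewers will also expect TEM, DLS, XRD and magnetometry, so reserve 1 mL of each. Run DLS now, since aggregation affects heating. The rest can wait until the heater goes back.

Warm citric acid can etch particles, leaving iron that ICP counts but that barely heats. To check, run the magnetometry on a known volume, frozen, and extrapolate the linear high-field moment to zero field. Divide by the cores' specific magnetization (about 50 A·m²/kg for 7 to 8 nm) for magnetic oxide mass, which is 70% iron. If that iron falls well below the ICP value, report SAR per both total and magnetic iron, stating the magnetization assumed.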